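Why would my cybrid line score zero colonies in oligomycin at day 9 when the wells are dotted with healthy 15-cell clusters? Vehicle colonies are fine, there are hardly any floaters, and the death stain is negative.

Most likely they're alive but growing too slowly to reach your scoring cutoff, usually 50 cells. Fifteen cells is about four doublings in nine days, and 50 takes nearly six. That fits oligomycin forcing them to rely on glycolysis.

Mark a few clusters and recount in three days. If they're growing, extend to days 14 to 18, fixing vehicle wells before they merge. Refresh the drug and high-glucose medium every two to three days, with 1 mM pyruvate and 50 µg/ml uridine in all arms, since acidification or missing supplements can add to the slowdown.

If they've stalled, wash out the drug in one well to see whether the arrest is reversible. Keep your cutoff, but report cluster number and size too, so zero isn't read as killing.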